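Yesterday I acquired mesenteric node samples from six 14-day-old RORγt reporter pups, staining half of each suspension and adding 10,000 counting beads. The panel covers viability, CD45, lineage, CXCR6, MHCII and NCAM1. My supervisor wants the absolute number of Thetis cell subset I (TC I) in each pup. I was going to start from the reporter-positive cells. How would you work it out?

Leave the reporter out of your gating. TC I make so little RORγt that requiring it loses nearly half of them in these nodes, and fate mapping fails to recover most of the loss. Among live CD45+ singlets, count every lineage-negative, CXCR6−, MHCII-high, NCAM1+ event, placing the NCAM1 cutoff with a fluorescence-minus-one control. Each pup's total is that count × (10,000 ÷ beads acquired) ÷ 0.5. Afterwards, check the reporter within this population, expecting around half to be positive, and give your supervisor both fractions alongside the total.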